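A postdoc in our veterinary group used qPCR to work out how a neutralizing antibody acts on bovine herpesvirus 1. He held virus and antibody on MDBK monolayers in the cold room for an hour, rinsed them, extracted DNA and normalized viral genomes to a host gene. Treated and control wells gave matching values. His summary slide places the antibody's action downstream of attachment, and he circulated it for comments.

Switching to qPCR does not change what cold incubation captures, which may be mainly tethering. Equal genome counts there could conceal a twofold loss at 37°C. He should expose cells to pretreated virus at 37°C for 20 minutes, continue for 100 minutes in medium with matching treatment, and measure genomes per cell without protease stripping. A decrease suggests weaker stable attachment, provided early samples argue against degradation. Because qPCR cannot score penetration, he also needs imaging with separate capsid and envelope labels. The discrepancy is unproven for this virus, but his slide remains premature.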